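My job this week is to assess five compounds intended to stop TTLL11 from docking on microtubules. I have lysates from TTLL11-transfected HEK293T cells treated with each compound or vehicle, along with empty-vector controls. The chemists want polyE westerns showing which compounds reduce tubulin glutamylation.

I could miss a good inhibitor here. PolyE also sees an unidentified TTLL11 product between α- and β-tubulin, which persists when mutations weaken docking. Compounds might spare it too, although I am extrapolating from qualitative mutant blots. A binding-defective I594W lane will help me find it.

I will separate the subunits, place each by its own antibody, and measure polyE on β alone, logging the middle band separately. After normalising to total tubulin and subtracting empty vector, I will divide treated by vehicle values, checking that TTLL11 levels match.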